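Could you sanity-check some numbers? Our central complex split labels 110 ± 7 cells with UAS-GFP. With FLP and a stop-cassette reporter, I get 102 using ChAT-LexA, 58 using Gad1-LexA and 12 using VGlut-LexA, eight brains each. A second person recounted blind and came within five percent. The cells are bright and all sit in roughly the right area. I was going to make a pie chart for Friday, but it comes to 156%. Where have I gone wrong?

Your counting is probably fine, but the flip-outs needn't be subsets of your 110. They use a different genotype and reporter, and can label extra cells even in the right area.

The categories may also overlap. Flip-out is permanent, so even transient developmental LexA expression labels a cell for life. ChAT is the main suspect. Leaky FLP or cassette readthrough is also possible, while this much true co-transmission is unlikely.

1. Stain split > GFP brains for GABA, or use HCR FISH for all three markers (ChAT and VGlut antibodies label cell bodies poorly). Take final proportions from these GFP cells.
2. Stain the flip-outs for GABA. Positive cells in the ChAT flip-out suggest overlap. If mutually exclusive classes still clearly exceed 110, suspect extra cells.
3. Repeat without LexA, and separately without one hemidriver. Both should be dark. If cells appear without LexA, omit FLP too: persistent signal means replacing the reporter, and otherwise the FLP.

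For Friday, show four separate bars (110, 102, 58 and 12 cells) with individual brains plotted, labelled by genotype, without percentages.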